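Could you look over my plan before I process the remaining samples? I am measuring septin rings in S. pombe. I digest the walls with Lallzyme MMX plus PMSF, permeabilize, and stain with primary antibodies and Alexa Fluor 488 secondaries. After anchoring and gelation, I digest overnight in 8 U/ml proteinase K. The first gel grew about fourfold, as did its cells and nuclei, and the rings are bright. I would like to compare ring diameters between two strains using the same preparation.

Go ahead with the preparation you have.

I would question the PMSF if you were using a brief, minimal proteinase K treatment to save a fluorescent protein's own signal. Under those conditions, a protease contaminant in Lallzyme seems to help loosen the cell contents, and inhibiting it can prevent even expansion, although the evidence for this is thin. Your gels spend a whole night in proteinase K. That supplies the homogenization by itself, as your matching gel, cell and nuclear measurements show.

1. Process both strains side by side, keeping the inhibitor, staining and overnight digestion unchanged.
2. Measure cell width and nuclear diameter in unexpanded and expanded samples of each strain. Confirm that the two ratios agree for each gel.
3. Look for hourglass shapes as a routine check for leftover wall, and exclude those cells.
4. Divide each ring diameter by the expansion factor for its gel.
5. Compare cells at the same stage of division, treating independent cultures as your replicates.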